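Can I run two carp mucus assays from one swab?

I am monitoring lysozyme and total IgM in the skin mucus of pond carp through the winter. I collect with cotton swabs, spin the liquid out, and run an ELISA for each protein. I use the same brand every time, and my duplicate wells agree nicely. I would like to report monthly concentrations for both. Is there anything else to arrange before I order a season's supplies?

Best answer: Check recovery before ordering. Agreeing duplicates cannot reveal protein left in the swab. With salmon mucus, wipes tend to lose complement C5, gauze IgM, and cotton both, but that evidence is limited and carp may differ. Scrape some spare carp and share each sample between spin filters holding each candidate absorbent and one holding none. Spin, assay together, and divide each concentration by its matched control. Pick a material with consistently high recovery separately for lysozyme and IgM. One swab will do only if it passes for both.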